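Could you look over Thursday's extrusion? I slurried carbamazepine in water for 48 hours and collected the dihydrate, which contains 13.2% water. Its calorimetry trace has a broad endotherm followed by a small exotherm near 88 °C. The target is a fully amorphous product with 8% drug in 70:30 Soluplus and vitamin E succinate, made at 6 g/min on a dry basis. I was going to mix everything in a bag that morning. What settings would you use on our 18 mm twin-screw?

Leave the drug out of the bag and feed it downstream, into carrier that has been melted and then cooled. Your exotherm suggests that the drug becomes disordered as it dries and then crystallizes again. A premix can pass through that interval while the Soluplus is still too stiff to absorb it.

1. Send 5.52 g/min of carrier through two kneading blocks at 140 °C, starting at 200 rpm.
2. Set the drug port, later zones and die to 60 °C. Probe the incoming melt, which may be 5–10 °C hotter.
3. Meter in the dihydrate at 6 × 0.08 / (1 − 0.132) = 0.55 g/min. Keep it fully hydrated until then, because anhydrous crystals act as seeds.
4. Put a 90° kneading block directly after the port, since unmixed drug can recrystallize even at 60 °C. Follow it with long-pitch conveying elements, allowing about a minute from port to die.

The evidence for this approach is narrow, so repeat the run with anhydrous drug and inspect both strands under polarized light. If crystals persist, strengthen the mixing or reduce the loading before raising the temperature.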